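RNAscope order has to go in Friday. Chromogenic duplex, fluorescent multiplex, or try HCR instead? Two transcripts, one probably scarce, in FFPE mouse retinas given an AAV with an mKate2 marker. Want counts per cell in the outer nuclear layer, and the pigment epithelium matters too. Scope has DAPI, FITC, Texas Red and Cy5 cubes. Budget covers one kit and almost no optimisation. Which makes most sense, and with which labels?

I'd order RNAscope Multiplex Fluorescent v2. Put the scarce transcript on the C1 probe with a Cy5-compatible dye such as TSA Vivid 650 or Opal 650, since retinal autofluorescence is lowest in far-red. Put the more abundant one on C2 with Vivid 520 or Opal 520. Treat Texas Red as occupied and skip Opal 620, because mKate2 can stay fluorescent through paraffin processing and could obscure dots or inflate counts. Retrieval and protease may dim it, but don't stake your one kit on that.

Chromogenic duplex is a poor fit because melanin obscures the deposits in pigmented eyes, and two colours are hard to separate among crowded nuclei. HCR is cheaper for a long series, but a scarce target in FFPE is where it is most likely to need optimisation.

Check that Friday's order includes the dyes, which are sold separately, plus mouse positive control and dapB negative control probes. You will also need Superfrost Plus slides, an ImmEdge pen and a humidified 40°C oven. If either target is vector encoded, tell the supplier, because probes can also detect AAV DNA. An RNase-treated control will reveal that contribution.

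Start with 5 µm sections, 15 minutes of target retrieval, 30 minutes of Protease Plus at 40°C and dyes at 1:1500. Bake for an hour at 60°C beforehand, as retinas lift easily. Run the controls first and inspect the pigment epithelium, where lipofuscin can mimic dots and melanin can dim them. Lipofuscin appears in several channels, whereas true dots appear in one.

Outer nuclear layer cells are too tightly packed for reliable individual assignment on a widefield scope. Take z-stacks at 40x or 60x oil and report dots divided by nuclei in a defined region. Score the inner segments separately, since much photoreceptor mRNA sits there.

To map transduction, dewax and rehydrate an adjacent section, mount with DAPI alone and compare it in Texas Red with a reporter-negative eye, ideally sham injected, at the same exposure. Try this before Friday and check Cy5 for bleed-through too. You only need an mKate2 antibody if the native signal proves too weak in your retinas.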